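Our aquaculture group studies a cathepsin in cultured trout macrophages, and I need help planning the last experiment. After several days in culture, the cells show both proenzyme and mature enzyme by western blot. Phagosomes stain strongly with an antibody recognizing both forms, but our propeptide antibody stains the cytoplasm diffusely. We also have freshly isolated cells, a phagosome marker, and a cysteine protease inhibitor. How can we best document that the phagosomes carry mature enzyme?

Spend that experiment on cells that contain proenzyme alone. Your phagosomes could look exactly as they do now if the propeptide were still attached but buried by its conformation or a partner protein. Mature enzyme in a lysate might come from elsewhere in the cell.

Screen the fresh cells on a reducing blot for precursor without detectable mature enzyme. Inhibitor-treated cells must pass the same test, since processing can continue despite the drug.

Next, put qualifying cells and your older cultures through identical staining and imaging, with three or more independent cultures each. Sum the z-stacks and measure each stain's cytoplasmic coefficient of variation (100 × SD / mean), leaving out nuclei. Measure its three-dimensional Pearson correlation with the phagosome marker too.

Should the antibodies still disagree in the control, leave the phagosomal form unassigned. Do likewise if no control qualifies. Disagreement only alongside cleavage favors mature enzyme, which a blot of purified phagosomes can confirm. Evidence for masking is limited and indirect, so also check for off-target staining, ideally in knockout cells.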